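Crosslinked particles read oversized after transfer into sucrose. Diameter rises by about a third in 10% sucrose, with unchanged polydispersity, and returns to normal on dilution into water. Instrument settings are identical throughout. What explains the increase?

This is almost certainly a viscosity error, and the particles haven't changed. DLS measures diffusion and converts it to diameter using the viscosity you enter. A 10% sucrose solution is about a third more viscous than water, so with the settings left on water, slower diffusion is reported as a diameter about a third larger. Every size is scaled equally, which explains the unchanged polydispersity, and dilution removes the error.

To correct it, create a dispersant entry for the sucrose solution:

- For 10% w/w sucrose, use a viscosity of about 1.33 mPa·s at 20 °C or 1.18 mPa·s at 25 °C. Water is 1.00 and 0.89, respectively.
- Set the dispersant refractive index to about 1.348 instead of 1.333. This changes the result by only about 2%.
- Check whether your solution is w/w or w/v, as 10% w/v is slightly less viscous. If it contains other additives in quantity, use a measured viscosity.

You needn't repeat the existing measurements. Most software can recalculate them with the new dispersant, or you can divide the diameters by 1.33 for a close estimate. They should land within a few percent of the values in water.

For independent confirmation, measure a latex size standard in water and in the same sucrose solution, both with the water settings. It should show the same proportional increase, and that ratio gives you a correction factor for your exact formulation. Only if your particles remain clearly larger after this correction would I consider real swelling or reversible association. A concentration series at constant sucrose would help separate those, since association should diminish as the particles are diluted.

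For future runs, filter the sucrose solution at 0.2 µm, allow a few minutes for temperature equilibration, and run a blank. Sucrose itself can give a small peak near 1 nm, and its impurities sometimes give one at 100 to 200 nm, which matters mainly when your sample scatters weakly.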